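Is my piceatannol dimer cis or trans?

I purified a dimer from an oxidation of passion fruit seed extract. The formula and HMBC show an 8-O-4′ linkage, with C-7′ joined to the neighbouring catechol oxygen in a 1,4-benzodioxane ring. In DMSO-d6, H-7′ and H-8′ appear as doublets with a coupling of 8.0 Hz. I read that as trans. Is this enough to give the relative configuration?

Yes, assign it as trans. This coupling becomes uninformative in open-chain 8-O-4′ stilbene dimers in DMSO-d6, where rotation about C-7′–C-8′ probably averages both isomers to just over 6 Hz. In your compound, that bond belongs to a ring and cannot rotate freely, so the ordinary relationship between coupling and dihedral angle holds. A trans benzodioxane has roughly diaxial protons and gives about 8 Hz, whereas cis gives about 2–3 Hz. Report your value with its solvent, and cite known benzodioxanes for comparison.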